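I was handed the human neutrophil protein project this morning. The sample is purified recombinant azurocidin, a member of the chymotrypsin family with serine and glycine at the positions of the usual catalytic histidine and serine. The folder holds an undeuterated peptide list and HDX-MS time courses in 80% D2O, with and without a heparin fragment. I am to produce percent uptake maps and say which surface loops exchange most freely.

A quick map made from raw mass shifts could rank the loops wrongly, because peptides shed different amounts of deuterium during analysis. I need a fully deuterated control.

Does the family resemblance complicate that? A working protease can attack its own unfolding molecules during the long guanidine incubation, removing peptides that contain its preferred residues. If this were active elastase, I would prepare one control with an active-site inhibitor and another without. However, azurocidin has lost two members of the catalytic triad, including the nucleophile. It lacks the machinery an inhibitor would block, so I will follow the ordinary recipe.

I will dilute one aliquot into 6 M deuterated guanidine at a final 80% deuterium, with reductant to open the disulfides. It will sit for about three hours at 25 °C and then receive the same quench, digestion and gradient as the time courses.

For each peptide, I will subtract the undeuterated centroid from both the labeled and control centroids, divide the first difference by the second, and multiply by 100. Those values go on the maps.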